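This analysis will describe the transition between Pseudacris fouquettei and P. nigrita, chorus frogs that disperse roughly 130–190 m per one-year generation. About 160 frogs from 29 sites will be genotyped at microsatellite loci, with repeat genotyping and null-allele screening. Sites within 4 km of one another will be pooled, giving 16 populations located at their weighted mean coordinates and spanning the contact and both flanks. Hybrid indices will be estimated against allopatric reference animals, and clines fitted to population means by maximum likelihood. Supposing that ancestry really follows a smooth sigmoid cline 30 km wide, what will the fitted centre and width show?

Let's draw the true curve first. With width defined as the inverse of the maximum slope, a 30 km cline changes by about 3.3 percentage points of ancestry per kilometre at its centre, and runs from about 12% to 88% across those 30 km.

Now we pool sites. Averaging neighbours blurs a cline, and 4 km is more than twenty generations' worth of single dispersal steps, so the pooled frogs need not form one breeding population. But what matters for our fit is how much the curve bends within a pool. Over 4 km it is almost straight, so mean ancestry at the weighted mean position falls almost exactly on the original line. As a rough calculation, this sigmoid has a spatial variance of 185 km², and pooling adds about 1 to 4 km². That widens it by around 1% or less. Pooling would become important if the cline were only a few kilometres wide.

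Next we consider the ancestry scale. Microsatellite alleles shared between species make individual indices noisy and can pull the extremes slightly inward. If we forced the tails to zero and one, that could broaden the fit somewhat. With allopatric references, screened loci and both flanks sampled, we can check the plateaus and fit them if necessary, so a large distortion is unlikely. Having about ten frogs per population should contribute more uncertainty than pooling does.

We should therefore recover a centre close to the true one and a width close to 30 km. Roughly, we might expect uncertainty of a few kilometres in the centre and several kilometres or somewhat more in the width, depending on how many populations lie on the slope. The fitted breadth would reflect a transition that really is wide, on the order of 160 to 230 times the dispersal distance per generation.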